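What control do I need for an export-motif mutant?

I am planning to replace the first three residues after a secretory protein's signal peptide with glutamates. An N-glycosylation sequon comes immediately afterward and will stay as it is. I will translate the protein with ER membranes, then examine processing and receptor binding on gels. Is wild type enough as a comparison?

Most people would run the two side by side and assume both are glycosylated. However, in at least one protein translated in vitro, Cab45, your substitution prevents glycosylation while cleavage continues. That can make you misassign bands or blame the motif for a glycan effect.

Results across labs are mixed, and certain acidic mutants remain glycosylated. Run both proteins with and without PNGase F on one long gel, checking that wild type moves down. If the mutant moves equally, use wild type. Otherwise, make both sequons Asn-to-Gln and compare that pair.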